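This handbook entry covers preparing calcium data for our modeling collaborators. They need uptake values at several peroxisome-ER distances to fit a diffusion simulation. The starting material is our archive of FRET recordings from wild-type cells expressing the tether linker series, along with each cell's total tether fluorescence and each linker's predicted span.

Every archived cell still contains ACBD5, whose native contacts can conceal differences between tethers.

1. Repeat the series, including a non-bridging control, with ACBD5 intact and depleted. Test the interaction, because similar enhancement need not mean similar rescue.
2. Match peroxisomal tether signal and distance from the nucleus, because linkers can shift both at equal expression. This precaution is untested, so pilot it.
3. Export distances only when electron microscopy confirms them and targeting, position, contact extent and cytosolic responses agree. Otherwise, the model will mistake construct effects for diffusion.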